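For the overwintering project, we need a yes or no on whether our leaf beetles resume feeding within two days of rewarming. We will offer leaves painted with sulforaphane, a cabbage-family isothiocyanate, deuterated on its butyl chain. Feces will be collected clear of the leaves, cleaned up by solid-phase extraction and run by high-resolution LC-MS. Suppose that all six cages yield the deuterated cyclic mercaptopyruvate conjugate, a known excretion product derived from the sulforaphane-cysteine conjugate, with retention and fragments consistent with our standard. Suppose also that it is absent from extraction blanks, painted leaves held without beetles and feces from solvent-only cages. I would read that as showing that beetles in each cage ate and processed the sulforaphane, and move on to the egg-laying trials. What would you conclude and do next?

The question is whether the labelled conjugate could appear in feces without the beetles having eaten. Material retained from before winter, or natural sulforaphane from the diet, might yield the same metabolite, but it would carry no deuterium label. The butyl chain is retained in this conjugate, and its carbon-bound deuterium should not exchange readily. An unrelated ion is also unlikely, given accurate mass, matching retention and fragments, and clean feces from solvent-only cages.

Isothiocyanates react spontaneously with thiols, and plants have their own glutathione pathway, so the leaf might make the product. However, painted leaves held without beetles lack it, and feces were collected clear of the leaves. Chewed leaves could behave differently from intact ones, but that explanation already requires feeding. Contamination from the standard would be expected to appear in the extraction blanks or control feces too, and it does not.

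The remaining difference is that only treated cages contain both sulforaphane and beetles, so vapour or residue on feet might reach the insects or their droppings without a meal. Simple contact could give a glutathione or cysteine adduct, but the cyclic product needs further conversion, normally by enzymes. Trace transfer would have to produce it in all six cages, from fasting beetles that nevertheless supplied feces. That is conceivable, but far less plausible than ingestion. Gut microbes might perform some of the chemistry, which would leave the answer about feeding unchanged.

Sulforaphane could also alter appetite. Deterrence would have undermined a negative result, but cannot explain a positive one, and stimulation would still show that rewarmed beetles are able and willing to eat. Neither the amount eaten nor the fraction of individuals feeding is being claimed.

With the feces collected within the two-day window as intended, the proposed reading holds with high confidence. At least some beetles in every cage resumed feeding and processed the sulforaphane. Record a yes and proceed to the egg-laying trials.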